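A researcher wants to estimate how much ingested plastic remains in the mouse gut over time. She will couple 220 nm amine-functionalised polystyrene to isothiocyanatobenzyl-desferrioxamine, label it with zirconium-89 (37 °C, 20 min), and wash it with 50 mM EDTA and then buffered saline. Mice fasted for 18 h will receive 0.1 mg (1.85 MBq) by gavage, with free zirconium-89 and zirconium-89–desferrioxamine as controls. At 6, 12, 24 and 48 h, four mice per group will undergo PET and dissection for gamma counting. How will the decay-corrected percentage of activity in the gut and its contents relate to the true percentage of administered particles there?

I'll start with what could separate zirconium from plastic. Desferrioxamine binds it very tightly, and the thiourea link is not a digestive enzyme substrate. A mouse stomach is only moderately acidic, roughly pH 3–4, and fasting favours quick emptying, so I expect little release. The EDTA wash removes loosely bound metal without appreciably stripping the chelate.

Polystyrene might also adsorb some uncoupled chelator, which bile could later remove. But detached zirconium and its chelate are poorly absorbed and mostly travel with the gut contents. To shift the result materially, a large fraction would have to detach and also leave at a different rate. A few percent would barely matter, although it could confound trace counts in other organs. Similar transit in the controls would not itself prove attachment.

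Fasting and the aminated surface may alter transit or mucus binding, and eating faeces may return particles to the gut, but these move label and plastic together.

I therefore expect decay-corrected gut activity to closely match the true percentage of administered particles there, probably within a few percentage points of the dose. Both should fall steeply over the first day and be small by 48 hours, when proportional uncertainty will be greatest.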